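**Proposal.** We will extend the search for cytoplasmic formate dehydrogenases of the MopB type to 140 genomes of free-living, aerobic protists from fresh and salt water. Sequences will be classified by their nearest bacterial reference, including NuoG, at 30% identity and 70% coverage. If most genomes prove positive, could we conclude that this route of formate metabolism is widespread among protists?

**Review.** The inference runs from family likeness to chemistry, in a group where some proteins survive without their catalytic metal. Searches distinguish such proteins poorly, since nearly everything that earns a good score outlasts the loss of the metal's attachment point.

Most aerobic protists have mitochondrial complex I, whose 75 kDa subunit is the counterpart of NuoG. A positive in most genomes is therefore just what you might see if none had the enzyme. For protists this is a suspicion, but in bacteria NuoG does get assigned to formate dehydrogenase, even when NuoG references are offered.

As written, the result would establish only formate dehydrogenase-like or NuoG-like homologs. To claim more, examine the metal ligand in each hit, however strong. Add mitochondrial subunits to the references, translate complete coding sequences with any selenocysteine intact, and align them against a structurally characterized enzyme. Count a genome only if a candidate has cysteine or selenocysteine at the ligand position, and report ambiguous cases separately. If my suspicion holds, those lacking it should branch with the mitochondrial subunits. Describe the survivors as candidate enzymes until their substrate and activity are tested.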